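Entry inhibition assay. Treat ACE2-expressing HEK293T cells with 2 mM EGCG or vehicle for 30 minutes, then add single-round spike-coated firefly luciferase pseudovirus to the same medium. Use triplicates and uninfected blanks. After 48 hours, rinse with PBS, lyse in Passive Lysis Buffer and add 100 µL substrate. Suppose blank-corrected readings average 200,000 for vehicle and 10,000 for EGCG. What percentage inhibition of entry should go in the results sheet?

Your readings give a 95% drop in light, but calling that entry inhibition assumes that the treated cells were equally alive and able to make luciferase. Suppose the claim later proved wrong despite tight triplicates, low blanks and a strong vehicle signal. None of those controls shows what EGCG did to the cells, and because you never change the medium, the exposure lasts 48 hours.

At 2 mM, that is a serious problem. EGCG commonly impairs cultured cells at tens to a few hundred micromolar. It oxidises in medium, generating hydrogen peroxide and reactive quinones, and it binds proteins extensively. Serum and pyruvate offer some protection, but are unlikely to offset a dose roughly ten or more times the toxic range. Damaged HEK293T cells also detach readily, so your PBS rinse would remove them, and survivors may express the reporter poorly. These effects could easily account for the whole twentyfold drop with no specific effect on entry.

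Residual EGCG could also inhibit the luciferase reaction. The rinse and dilution into lysis buffer and substrate remove most free compound, so I would rank this well below cell damage, although some will remain bound to cells. Mixing treated, uninfected lysate with vehicle-infected lysate would check it.

Don't enter a percentage inhibition of entry. Record “95% reduction in luminescence at 2 mM EGCG; probable cytotoxicity; entry inhibition not determinable.” Repeat with a titration of roughly 1 to 100 µM, washing out compound and inoculum after a few hours. Measure viability under matched conditions by cell counts or imaging, since EGCG can directly reduce tetrazolium dyes. Include EGCG added only after entry, or cells already expressing luciferase, to reveal effects on the reporter. Report entry inhibition only at doses where viability and that reporter control remain near vehicle levels.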